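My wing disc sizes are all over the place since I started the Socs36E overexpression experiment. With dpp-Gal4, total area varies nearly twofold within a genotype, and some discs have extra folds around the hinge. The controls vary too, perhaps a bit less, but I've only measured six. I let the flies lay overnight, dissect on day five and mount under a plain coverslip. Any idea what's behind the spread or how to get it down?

The likeliest cause is a spread in larval age. An overnight lay gives you about 16 hours of variation, and third instar discs grow enough in that time to explain much of a twofold range. Hinge folds also deepen with age. In order, I would tackle these:

- Tighten the staging. Discard a one-hour prelay, collect for three to four hours on yeasted juice plates, and pick newly hatched larvae the next day. Dissect at a fixed time at 25°C, around 115 to 120 hours after laying.
- Control crowding, which slows growth and spreads development. Put 30 to 40 larvae in each vial, using the same batch of food.
- Stop the coverslip squashing the discs. Flattening depends on the volume of mountant, and it changes area and creates creases. Use a spacer of double-sided tape, a fixed volume and the same orientation, after fixing for 20 minutes in 4% formaldehyde.
- Allow for a real phenotype. Socs36E inhibits JAK/STAT, which supports hinge growth and folding, so some abnormal folds may be genuine. These should be absent from controls and most likely recur where the dpp stripe crosses the hinge.

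To tell these apart quickly, photograph a few fixed discs in a drop of PBS before mounting, then again afterwards. Variation that appears only under the coverslip comes from mounting. If it was already there and disappears with timed, uncrowded cultures, it was staging or nutrition.

Six controls are too few to say that they vary less. Aim for 15 to 20 discs per genotype, one per larva, across three crosses, with dpp-Gal4 driving lacZ as the control. Include UAS-GFP in both and measure stripe area, both absolute and relative to the whole disc, with hinge and pouch scored separately, since total area can hide a local effect.

If the spread persists, the genotypes may be developing at different rates. In that case dissect white prepupae, a brief stage that you can match accurately. If extra folds persist outside the stripe, compare 10xSTAT-GFP there with control discs, marking the stripe with RFP instead. Knocking down Dome or Stat92E raises expression of the ligand Unpaired and overstimulates neighbouring cells, and Socs36E might do the same, though that is uncertain.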